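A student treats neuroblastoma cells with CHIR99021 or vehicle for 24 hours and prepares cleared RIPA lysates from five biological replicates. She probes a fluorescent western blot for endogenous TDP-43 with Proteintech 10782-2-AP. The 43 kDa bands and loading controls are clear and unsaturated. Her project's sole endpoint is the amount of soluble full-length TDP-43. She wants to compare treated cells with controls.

**How do these signals arise?** Antibody binds size-separated TDP-43, and fluorescence tracks its amount within the linear range.

**When would her antibody be a concern?** It can miss the scarce endogenous 35 kDa fragment, for which Abcam ab57105 is the better starting choice. Laboratories' results are mixed, so anyone measuring that fragment should check detection in vehicle lanes.

**What should she do?** She needs only full-length protein, which either antibody detects, so she should keep her blot. She subtracts local background, divides each 43 kDa signal by its loading control and expresses the result relative to vehicle.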